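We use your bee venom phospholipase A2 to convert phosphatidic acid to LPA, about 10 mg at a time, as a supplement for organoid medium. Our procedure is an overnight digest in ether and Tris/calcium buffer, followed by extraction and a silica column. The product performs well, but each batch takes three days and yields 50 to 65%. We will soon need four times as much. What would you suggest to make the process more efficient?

I would run one 40 to 50 mg batch, shorten the digest and replace the column with a solvent cleanup or cartridge. Handling time barely increases with scale, and your losses are probably in extraction and on silica. Some LPA may also become monoglyceride overnight, as bee venom PLA2 can carry what appears to be a contaminating phosphatase. Pilot the changes on 10 mg first.

Keep your present concentrations and enzyme-to-lipid ratio, stir vigorously, and hold the pH near 8, since released fatty acid lowers it. Check by TLC hourly and stop when the PA is nearly gone. Run a second plate in hexane/diethyl ether/acetic acid (60:40:1) with a monoglyceride standard and stain with primuline. If monoglyceride accumulates, stop earlier, use less enzyme or try a purer preparation.

Add EDTA in excess of the calcium, because calcium salts of LPA collect at the interface. Evaporate the ether, acidify to about pH 3, and extract twice with water-saturated butanol. Wash with water, dry, and try cold acetone washes to remove fatty acid, checking them for lost LPA. If PA or monoglyceride remains, use a short silica cartridge with step elution.

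The column may also be removing PLA2, which tolerates solvents and can damage cells. Before dropping it, test for residual enzyme activity and compare old and new product on organoids. Quantify by phosphorus assay and freeze single-use aliquots.

If the pilot disappoints, simply scale up your existing method with a proportionally larger column. Also price purchased oleoyl LPA, since at this quantity it may cost less than your labour and is the better choice unless you need an unusual acyl chain.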